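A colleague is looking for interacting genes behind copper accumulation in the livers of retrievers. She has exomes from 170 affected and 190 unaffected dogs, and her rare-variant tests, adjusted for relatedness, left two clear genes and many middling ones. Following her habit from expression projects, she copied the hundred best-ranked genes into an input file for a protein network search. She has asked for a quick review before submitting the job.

Shorten the list first. HotNet2, a suitable tool here, sifts the supplied genes for connections, and among a hundred weak candidates, irrelevant ones connect by chance. Over half the output could be wrong.

Heat only network genes with a Benjamini–Hochberg FDR under 0.5, using −log p, and zero the remainder. Should fewer than 20 qualify, which is likely, heat the best-ranked 20 instead. Tightening to FDR 0.05 sacrifices sensitivity, while local FDR inflection points are erratic. This guidance rests on simulations, so check it by repeating everything with labels permuted in a way that respects relatedness.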